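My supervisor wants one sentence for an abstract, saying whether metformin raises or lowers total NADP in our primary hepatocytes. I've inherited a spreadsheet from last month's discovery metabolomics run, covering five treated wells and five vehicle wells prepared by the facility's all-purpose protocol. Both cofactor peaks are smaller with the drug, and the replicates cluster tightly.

I can't write "lowers" yet. These fragile cofactors may survive differently in treated and vehicle extracts, so tight replicates could all point the wrong way. I'll see whether precursors and pentose phosphate intermediates disagree, then treat fresh hepatocytes either way. They need cold acidic extraction, neutralization after about three minutes, and targeted LC-MS that day with each form freshly calibrated. Separate spikes in both groups will reveal conversion, and recovery differences must be well below the effect. My sentence will come from those summed moles per protein, with any conflict acknowledged.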